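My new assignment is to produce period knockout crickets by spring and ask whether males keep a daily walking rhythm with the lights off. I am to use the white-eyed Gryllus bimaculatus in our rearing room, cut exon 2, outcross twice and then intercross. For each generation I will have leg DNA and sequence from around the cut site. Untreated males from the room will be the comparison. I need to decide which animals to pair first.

A trace is made from whatever templates my primers can copy. Two identical alleles give one sequence, and so should one allele opposite a deletion. With both copies deleted, I get a blank lane. One white-eyed colony carries exactly such a period null, though I don't know whether ours does. If so, each outcross could bring it in, making single edits look homozygous, and null controls would blunt my comparison.

So I need two intact copies in founder parents, mates and controls. Two target alleles in an uninjected cricket would settle that site, as would parents both verified across the gene.

For the others, I'll amplify exons 1, 2 and 3 with an unlinked amplicon and wild-type DNA as controls. To catch carriers, I'll run replicate exon 2 qPCR against a single-copy autosomal reference, calibrated on an uninjected animal with two exon 2 alleles. Its accuracy here is unproven, so I'll validate it first. Ratios near 0.5 or zero get an exon 3 retest.

My first attempt will be to pair only animals near 1, then recount copies in their offspring and in apparent edited homozygotes.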